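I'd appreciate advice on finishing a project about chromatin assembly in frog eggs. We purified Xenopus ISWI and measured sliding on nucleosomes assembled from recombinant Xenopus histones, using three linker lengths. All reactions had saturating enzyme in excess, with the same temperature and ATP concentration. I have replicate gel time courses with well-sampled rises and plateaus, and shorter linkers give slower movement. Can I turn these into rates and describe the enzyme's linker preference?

Curves like yours arise as bound enzyme moves nucleosomes to positions that migrate differently in the gel. With enzyme saturating and in excess, the rise reflects remodeling after binding, so the standard analysis answers your question.

Such rates can mislead when enzyme and histones come from distant organisms. Yeast INO80, for instance, is sluggish on frog octamers despite responding normally to linker length. Your ISWI is itself a frog protein, so the standard octamer is already the matching one. Go ahead with the data you have.

Calculate the remodeled share of the nucleosome signal in every lane. Fit each replicate with y = p + (y0 − p)exp(−kt), taking y0 as the starting share, p as the endpoint and k as the rate constant. Inspect the residuals to confirm that one exponential is adequate. Then plot mean k against linker length, showing the replicate values, and give fold changes relative to the longest linker. Report that trend as the enzyme's linker preference on this DNA under your assay conditions.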